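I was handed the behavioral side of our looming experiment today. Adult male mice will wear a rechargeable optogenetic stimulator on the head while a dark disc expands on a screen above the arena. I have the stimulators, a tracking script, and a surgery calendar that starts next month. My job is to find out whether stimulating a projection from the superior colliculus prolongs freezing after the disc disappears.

My script only detects stillness, so what else could keep these mice still? They will be carrying a battery, and even a grown male might settle with it against the wall, head tipped sideways. That would blur exactly what I need, the moment freezing ends and rest begins.

I could review those bouts by hand, but I would be looking at the same posture either way. Dropping them would throw out real freezing too. Light-off controls would not tell me which state stimulation had prolonged.

So the pilot has to precede that surgery calendar. I know of only anecdotal evidence, and no weight I can trust. I'll weigh everything, cement included, and film a few habituated mice that have never seen the disc, with and without stimulators. I need full-length sessions and a side view to compare walking, stillness, and propping.

If the hardware brings on propping, or more stillness than daily variation explains, I'll try a smaller battery or a supported fiber and film again. I'll set thresholds only when heads are carried normally. Failing that, unequipped mice can characterize the looming response, but they cannot test stimulation. That question would have to wait for lighter hardware.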